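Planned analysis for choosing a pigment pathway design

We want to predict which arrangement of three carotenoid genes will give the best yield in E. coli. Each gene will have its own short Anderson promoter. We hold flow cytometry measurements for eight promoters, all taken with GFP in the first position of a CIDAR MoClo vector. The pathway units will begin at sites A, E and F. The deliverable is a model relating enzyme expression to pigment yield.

The usual model assigns each promoter its measured strength in every position, but changing the upstream four-base scar can shift expression more than tenfold because RNA polymerase contacts it. The shift differs between promoters, so one correction per position will not work. Before fitting yields, we will remeasure each chosen promoter at its intended junctions. Where levels miss their site A targets, we will retain that junction or screen random 36-base spacers between scar and promoter in the worst context, retesting matches. Untested designed spacers are unreliable, so only values verified in context will enter the model.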